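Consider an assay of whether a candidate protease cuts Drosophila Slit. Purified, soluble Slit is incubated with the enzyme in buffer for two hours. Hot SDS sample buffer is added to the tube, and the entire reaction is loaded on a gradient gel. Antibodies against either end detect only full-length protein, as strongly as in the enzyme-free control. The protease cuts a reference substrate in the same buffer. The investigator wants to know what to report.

The entire reaction reached the gel, with no matrix present and no pellet discarded. Recovery becomes a concern in cleared embryo lysates, where a missing C-terminal band cannot measure cleavage. Labs differ there, seeing about 80 kDa without collagenase or about 40 kDa after it, so check such samples for both sizes, the N-terminal fragment, and material left in the medium or pellet. Here, no extraction could have left a fragment behind. Read the blot as usual, and report that the protease produced no detectable Slit cleavage under these conditions.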